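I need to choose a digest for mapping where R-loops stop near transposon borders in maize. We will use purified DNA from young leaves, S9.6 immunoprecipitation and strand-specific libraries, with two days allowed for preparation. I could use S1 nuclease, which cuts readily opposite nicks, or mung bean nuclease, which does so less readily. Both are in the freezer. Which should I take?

Comparing them by cutting power covers only half the job, because my measurement is made on whatever remains uncut. In any preparation of that kind, extra activity helps only until it reaches the material to be kept. Beyond that point it costs both yield and accuracy.

The remainder I need is an intact hybrid with its ends at the original junctions. If it is eroded, I could place a loop on the wrong side of a transposon border or miss it altogether. Reasoning alone cannot tell me which enzyme is selective enough. It is known, though, that S1 shifts a synthetic boundary and gives less faithful strand-specific Arabidopsis maps. Hybrid damage is only a suggested explanation, and other S1 conditions might work.

I will take mung bean nuclease, since it removes the displaced strand and severs the junction while hybrids largely survive. I will begin with 5 U of TaKaRa enzyme in 100 µl overnight at 37 °C. As that dose comes from Arabidopsis, I will also try doses on either side, looking for narrower maize peaks at the same loci and strands as a restriction-digested control.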